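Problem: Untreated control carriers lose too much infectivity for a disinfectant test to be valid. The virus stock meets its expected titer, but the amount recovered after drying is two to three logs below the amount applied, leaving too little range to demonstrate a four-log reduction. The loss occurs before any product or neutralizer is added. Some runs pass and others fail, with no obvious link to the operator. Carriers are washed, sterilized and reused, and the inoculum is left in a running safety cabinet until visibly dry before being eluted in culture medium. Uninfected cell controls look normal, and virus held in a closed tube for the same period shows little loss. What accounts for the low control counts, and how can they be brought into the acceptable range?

The likeliest cause is inactivation during drying, with changing humidity and airflow deciding which runs fail. Much of the loss occurs around the moment the last water leaves, and "visibly dry" is too loose an endpoint to control it.

Dry carriers out of direct airflow at a logged 20 to 22 °C and fixed humidity. Try 30 to 40% first for an enveloped virus, and compare a higher humidity for a nonenveloped one. Elute at first dryness and 15 and 30 minutes later, then adopt the shortest permitted time that reliably gives dry carriers. Include your method's soil load, since protein protects the virus.

Next, suspect detergent residue or corrosion on reused carriers, which calls for thorough deionized water rinses or replacement. Either can also make drops spread, and less virus per wetted area can mean shorter survival, so keep the footprint the same on all control and test carriers. Incomplete elution is the third possibility, usually helped by soaking for five minutes and vortexing for a minute with glass beads.

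One run can distinguish these. Compare new and reused carriers in triplicate, eluted wet, dried, and dried with the stronger elution. Loss only on reused carriers implicates their condition, rescue by vortexing implicates recovery, and loss on all dried carriers confirms drying.

If the range is still short, concentrate the stock tenfold by ultrafiltration or assay more eluate. Aim for dried controls about five logs above the detection limit, allowing for product cytotoxicity.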